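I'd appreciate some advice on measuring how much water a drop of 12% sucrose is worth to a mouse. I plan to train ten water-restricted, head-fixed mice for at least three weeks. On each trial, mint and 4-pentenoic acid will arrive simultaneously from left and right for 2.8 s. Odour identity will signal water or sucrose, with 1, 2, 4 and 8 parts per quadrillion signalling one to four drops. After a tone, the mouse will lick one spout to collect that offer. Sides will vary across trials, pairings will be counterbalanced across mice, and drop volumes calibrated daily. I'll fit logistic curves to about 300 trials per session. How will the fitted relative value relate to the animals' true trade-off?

Parts per quadrillion is the detail that stops me. One part in 10¹⁵ of air is roughly 25,000 molecules per millilitre, or only a few thousand in a mouse's sniff. Mice are extraordinarily sensitive to certain odorants, but there is no good reason to expect them to detect both mint and pentenoic acid at this level, let alone distinguish twofold steps and assign two simultaneous odours to their sides. Adsorption to tubing and background contamination would also overwhelm such small intended differences.

Your fit assumes that the mouse knows both offers. If it can't smell them, it will fall back on side preference and recent outcomes. The curves will be nearly flat, and relative value, which comes from dividing the intercept by a near-zero slope, will be unstable. If only the strongest cues or one odour are detectable, you could get a plausible indifference point that mostly reflects detectability. Counterbalancing might expose that, but neither it nor longer training can supply the missing information.

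So the fitted value won't reliably reflect the true trade-off. If the unit is a typo, correct it. Otherwise, raise the concentrations to a clearly detectable range, roughly parts per million, and verify delivery with a photoionisation detector. Before fitting sucrose against water, confirm that mice reliably choose the larger of two offers of the same liquid, including two drops over one, for each odour.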